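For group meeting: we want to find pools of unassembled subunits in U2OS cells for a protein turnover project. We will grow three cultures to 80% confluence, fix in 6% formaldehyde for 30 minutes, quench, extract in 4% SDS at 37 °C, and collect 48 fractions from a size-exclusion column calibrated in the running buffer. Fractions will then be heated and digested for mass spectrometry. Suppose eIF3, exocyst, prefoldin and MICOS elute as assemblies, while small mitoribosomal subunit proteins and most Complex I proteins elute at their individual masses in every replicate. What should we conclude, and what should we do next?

In SDS, a complex stays together only if formaldehyde has linked it, so a protein at its individual mass was either free or assembled but never crosslinked. Nearly wholesale disassembly of both Complex I and the small mitoribosomal subunit would be surprising in growing cells. Replication does not help us here, since a chemical bias would repeat too.

Could our handling have reversed the links? Extraction at 37 °C is mild, heating comes after separation, and four assemblies survived. Their survival also argues against general fixation failure, while MICOS shows that formaldehyde reached the inner membrane. But MICOS largely faces the intermembrane space, and the other three are cytosolic. Mitoribosomes and much of Complex I lie in the matrix, for which we have no positive control.

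Formaldehyde also links proteins to whatever is crowded around them. At 6% for thirty minutes, it could turn the densely packed matrix into a mesh that warm SDS cannot dissolve. We would lose assembled material during clarification and see only the minority that escaped linking, which would look entirely monomeric. Alternatively, heavy fixation of the surrounding material might limit reaction in the matrix, or RNA-rich and membrane-buried contacts might link poorly. Poor contacts alone explain Complex I's hydrophilic arm less well. We cannot yet be sure of the mechanism, but the shared location makes an artefact more likely than two enormous free pools.

We should leave the assembly state of these proteins unresolved and hold off on turnover measurements for them. Next we will repeat the fixation at 0.5%, 2% and 6%, alongside unfixed cells, measuring these subunits in both extract and heat-reversed pellet as well as across the column. In those runs and our existing data, we will use stable matrix assemblies such as HSP60 and the ATP synthase F1 head as controls. A monomer peak becomes a candidate free pool only where recovery is high and those controls stay assembled.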